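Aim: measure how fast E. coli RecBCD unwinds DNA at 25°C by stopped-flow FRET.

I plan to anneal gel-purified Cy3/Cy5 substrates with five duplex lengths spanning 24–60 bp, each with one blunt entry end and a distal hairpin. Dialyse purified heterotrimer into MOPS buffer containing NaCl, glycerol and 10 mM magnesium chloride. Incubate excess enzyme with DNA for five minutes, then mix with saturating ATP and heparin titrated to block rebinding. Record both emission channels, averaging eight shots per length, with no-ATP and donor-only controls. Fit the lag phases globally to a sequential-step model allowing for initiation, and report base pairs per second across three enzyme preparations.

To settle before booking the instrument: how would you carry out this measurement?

The rate in this design comes from how the lag grows with duplex length, so the errors that matter most are those that change with length. RecBCD melts roughly five or six base pairs when it binds a blunt end in magnesium, and the last few pairs may separate spontaneously. Both shorten the distance actively unwound, but by about the same amount on every substrate. Like slow initiation, they should mainly shift the intercept, which your length series can separate from the slope.

Time resolution also looks adequate. At a rough 500 to 800 base pairs per second, unwinding would take about 30 to 120 milliseconds, well beyond a typical dead time of a few milliseconds. Step size and stepping rate may trade off in the fit, but their product, which you are reporting, is usually much better constrained.

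Preincubating a nuclease with DNA in 10 mM magnesium could look risky, but appreciable duplex degradation by RecBCD requires ATP. Inactive enzyme after dialysis should mainly reduce the amplitude in a single-turnover experiment, leaving the lag intact. The hairpin discourages entry from the far end, while heparin arrives only after binding and has been titrated to stop the excess enzyme from loading.

Finally, Cy3 can brighten as a protein approaches, which could be mistaken for strand separation. Your donor-only control would expose that, and the acceptor channel lets you confirm that donor recovery accompanies a real loss of transfer. With the same dye arrangement across substrates, any local delay should again be a common offset.

I would book the instrument and go ahead as planned. I am fairly confident that the risk of a misleading rate is low, and that the fit will give a sound unwinding speed for these duplexes in this buffer at 25°C.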